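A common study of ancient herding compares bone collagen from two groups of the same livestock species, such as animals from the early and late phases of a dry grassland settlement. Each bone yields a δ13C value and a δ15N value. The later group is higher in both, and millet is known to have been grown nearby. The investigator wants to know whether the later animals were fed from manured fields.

Most people would first assign the carbon rise to millet and the whole nitrogen rise to manure. That assumes wild C3 and C4 plants share one δ15N, yet wild C4 herbs can be naturally higher.

Let wild C3 forage have δ15N equal to B, and wild C4 forage B + D. An animal with C4 fraction f, estimated from δ13C, and trophic enrichment T records

δ15N = (1 − f)B + f(B + D) + T = B + T + fD.

Between comparable groups, B and T cancel, leaving D × (f2 − f1) without any manure. If the forages differ in nitrogen concentration, f must be the C4 share of dietary nitrogen.

Subtract that term from the observed difference, carrying through the uncertainties. A residual indistinguishable from zero means wild forage suffices, while a clearly positive one makes manuring a candidate.

For grassland like semi-arid northern China's, try D = 2.3‰ and test 1–5‰, since species differ. Evidence elsewhere is mixed, so also try zero and negative values, and check D in plants growing together on local unmanured ground.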